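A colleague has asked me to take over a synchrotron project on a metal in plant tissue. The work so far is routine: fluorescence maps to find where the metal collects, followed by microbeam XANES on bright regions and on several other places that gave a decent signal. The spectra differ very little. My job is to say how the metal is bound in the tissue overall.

The words "decent signal" make me pause. Those places had enough metal to measure, so I may simply be comparing rich tissue with moderately rich tissue. Their resemblance would say nothing about the faint remainder, whose large area could contain most of the metal.

What I need most is a bulk spectrum to set beside the bright regions. I'll request matched material, kept frozen or measured intact under a broad beam, because grinding it fresh could mix the metal with vacuolar acids. My overall conclusion will rest on that spectrum.

Meanwhile, I can mark each point on the intensity histogram, correcting for thickness, and work out what share of the net map counts lies in the range sampled. If it is nearly all, I can relax.

Once I have the bulk data, I'll use common standards and calibration and try reproducing it from the point spectra. Failure could mean an overlooked pool, although the evidence for this effect is thin and preparation could also be responsible. Summing many weak spectra from faint areas would help me check. Without bulk data, I'll claim only local speciation at stated loadings.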